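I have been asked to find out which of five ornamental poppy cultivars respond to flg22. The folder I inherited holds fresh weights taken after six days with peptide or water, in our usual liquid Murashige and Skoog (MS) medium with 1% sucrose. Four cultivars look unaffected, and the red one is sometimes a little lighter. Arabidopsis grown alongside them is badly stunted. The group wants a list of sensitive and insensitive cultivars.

I can't write that list yet. In poppy, 1% sucrose can hide growth inhibition. Arabidopsis responds despite the sugar, so its stunting only tells me that the peptide works.

I'll start with a pilot crossing 0% and 1% sucrose with water and 5 µM flg22. The evidence for blaming sugar is limited, so I'll keep MS strength identical and refresh none of the wells.

After three days of germination on solid MS, where sucrose is fine, I'll move seedlings into 24-well plates with 500 µL per well of liquid MS plus vitamins, pH 5.7. They get six days at 23–25 °C under 16-hour days. I'll weigh at least eight per treatment and repeat independently.

Within each cultivar, medium and run, percent inhibition is 100 × (1 − mean treated weight / mean mock weight). I expect responsive poppies to end up only about a quarter lighter.

If sucrose-free medium gives healthy controls and reproducible inhibition, I'll compare all five in it and report vanished differences as medium-dependent. Any remaining nonresponder gets a leaf-disc luminol test for reactive oxygen before I label it insensitive.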